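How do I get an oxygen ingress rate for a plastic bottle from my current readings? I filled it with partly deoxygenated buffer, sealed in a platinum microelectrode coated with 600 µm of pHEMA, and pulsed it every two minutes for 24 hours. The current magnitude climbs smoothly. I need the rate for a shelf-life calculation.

Normally you would multiply the concentration slope by the liquid volume, but your slope probably overstates ingress. Pulsing this often under thick pHEMA can add over half to the signal in a day, even though oxygen replenishes between readings.

Repeat with fresh sensors, capping total pulses at your tolerable drift divided by roughly 0.1% per pulse. A 3% allowance permits 30, so read hourly. That estimate is rough, so verify it at constant oxygen, and trust only a rise well above the remaining drift. Sensors drift too differently to rescue your trace with a borrowed correction.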